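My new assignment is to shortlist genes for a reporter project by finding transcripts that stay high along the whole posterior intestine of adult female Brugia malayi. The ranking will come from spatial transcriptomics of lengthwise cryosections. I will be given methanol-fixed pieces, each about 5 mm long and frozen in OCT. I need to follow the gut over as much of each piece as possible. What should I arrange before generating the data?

I will re-embed every piece onto flattened OCT on the chuck before cutting. My ranking needs continuous tissue, since a missing stretch of gut tells me nothing about expression there. With these fixed worms, re-embedding gives intact longitudinal sections more readily than just aligning the original block, probably by removing tilt. I am relying on accumulated bench know-how for that, not tallied yields. RNA integrity remains about the same. I will lay each piece on the flat bed, cover and freeze it, cut at 8 µm, and build the shortlist from full-length sections.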